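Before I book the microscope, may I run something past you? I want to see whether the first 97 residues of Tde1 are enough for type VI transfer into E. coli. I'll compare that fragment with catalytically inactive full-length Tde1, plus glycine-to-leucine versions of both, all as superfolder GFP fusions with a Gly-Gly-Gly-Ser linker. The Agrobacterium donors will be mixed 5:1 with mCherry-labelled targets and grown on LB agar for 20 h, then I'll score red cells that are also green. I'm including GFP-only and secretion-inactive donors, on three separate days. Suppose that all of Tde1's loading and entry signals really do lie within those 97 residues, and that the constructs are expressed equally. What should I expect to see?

I start with what fluorescent transfer assays rely on: the tag must travel with its cargo, and enough must arrive to be seen. Tagging works most readily for proteins that stay in the cell that made them, so both assumptions need a look here.

Could tightly folded GFP trap the fusions in the donor? That is a real problem in type III secretion, where substrates unfold to pass through a narrow needle. Type VI secretion fires folded cargo, and Tde1 is loaded onto the VgrG spike through its adaptor Tap-1, so it need not thread through the Hcp tube. The fragment plus GFP is roughly 38 kDa, well within the size range of spike-borne effectors. With GFP at the C-terminus, away from the loading signals, I think a complete block is unlikely. A donor supernatant blot would help distinguish failed export from failed entry for any negative construct.

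Brightness concerns me more. Each firing delivers only a few molecules, and I would roughly need tens or more per target to clear autofluorescence. However, excess donors and 20 hours of contact allow repeated delivery, superfolder GFP is stable and tolerates the periplasm, and these fusions will not destroy the recipient's DNA. I would expect a weak signal in only some targets. Bright neighbouring donors could mimic it, so I would disperse the cells before imaging and set the threshold using your secretion-inactive mixture.

On your supposition, I expect green signal in a proportion of red cells with both the 97-residue fragment and inactive full-length Tde1, and background levels with GFP-only and secretion-inactive donors. The leucine versions should fall towards background if they disrupt the glycine zipper needed for delivery. That pattern would show that the fragment is sufficient for transfer, although it would not by itself distinguish periplasmic from cytoplasmic arrival. I would book the microscope.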